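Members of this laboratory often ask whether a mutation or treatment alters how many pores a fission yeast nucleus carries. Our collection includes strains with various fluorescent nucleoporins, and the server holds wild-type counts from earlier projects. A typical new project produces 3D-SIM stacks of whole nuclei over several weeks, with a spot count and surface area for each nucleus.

1. Choose one nucleoporin and fluorophore for all conditions. Borrowing counts from another marker can create or conceal an effect, because even equally bright subcomplex partners can differ consistently. Avoid basket proteins that are missing from many pores.

2. Whenever you switch markers, remeasure wild type in independent replicates with the previous strain alongside. The offset is unexplained and the evidence is limited, so it must be measured here. A lower count alone does not condemn a tag.

3. Image a same-marker control in every experiment and match cell cycle stages. Counts fluctuate between replicates and climb through interphase.

4. Apply fixed, visually checked detection settings and divide count by surface area, because larger nuclei hold more pores.

5. Report each density divided by its own experiment's control mean, showing every replicate. Use these ratios when checking a second marker, because trends transfer better than totals.

6. Name the marker beside any absolute number. Correcting for merged neighboring spots leaves the differences between markers in place.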